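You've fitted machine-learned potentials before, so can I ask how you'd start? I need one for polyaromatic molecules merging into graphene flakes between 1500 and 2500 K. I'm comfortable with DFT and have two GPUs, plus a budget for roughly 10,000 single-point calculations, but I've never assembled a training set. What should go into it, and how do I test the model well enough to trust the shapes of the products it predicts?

I would fine-tune a pretrained MACE model and build the training set by active learning, because the reactive configurations are hard to guess in advance. Choose a broadly trained starting model and fix one DFT setup throughout. Spin-polarised PBE with D3 dispersion is a reasonable default, since both radicals and stacking matter. PBE tends to underestimate barriers, so check a few against a hybrid functional.

Spend about 3,000 calculations on the initial set, mostly cells of 50 to 200 atoms. Include distorted precursors, stacked and colliding pairs, radicals, hydrogen transfer and loss, small hydrocarbons, molecular hydrogen and partly fused products. Add flakes with both edge types, five- and seven-membered rings, curved fragments and amorphous carbon, so the model knows the competitors to flat graphene. Generate candidates cheaply with DFTB or ReaxFF at 1500 to 3000 K, spanning your densities and hydrogen contents, and select for diversity.

Use another 5,500 over five or six rounds. Train three or four models with different seeds, run dynamics, and label frames with the largest per-atom force disagreement, since cell averages hide a single bad reaction site. Keep the last 1,500 for testing, drawn from separate trajectories and reaction paths, because neighbouring frames flatter the errors.

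Force errors around 0.1 eV/Å on hot frames are a sensible target, but shapes depend on competing rates. Test barriers for hydrogen abstraction, carbon coupling, ring closure and rearrangement, aiming for 0.1 to 0.2 eV, roughly kT here. Check the energy ordering of flat and curved isomers too. Then run ten to twenty replicates with independently trained models and compare ring statistics, curvature and hydrogen content. Trust the shapes when these agree and another training round no longer shifts them.

Time a production-sized run in the first week. Merging at 1500 K may be too slow for direct dynamics, and you will want any accelerated sampling represented in the training data.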